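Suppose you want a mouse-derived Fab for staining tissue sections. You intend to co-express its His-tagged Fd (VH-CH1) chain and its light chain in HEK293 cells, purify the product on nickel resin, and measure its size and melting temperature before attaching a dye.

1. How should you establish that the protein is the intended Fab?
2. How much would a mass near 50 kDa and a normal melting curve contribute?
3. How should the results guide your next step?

**Answer 1.** Measure the intact mass by LC-MS without reducing the protein, and look for two possible pairings. Beforehand, calculate the reduced mass of the mature, tagged Fd chain, F, and that of the mature light chain, L. The targets are F + L for Fab and 2F for Fd homodimer, each less about 2 Da per disulfide. Allow for known modifications. Desalt an unlabeled aliquot, acquire the spectrum and deconvolute across both targets. Finding only Fd–light supports Fab, within the detection limit. Finding Fd–Fd establishes that homodimer is present, but not its exact percentage.

**Answer 2.** They would show a folded protein of plausible size while leaving its composition open. In transient CHO culture, certain humanized heavy chains are secreted as stable, disulfide-linked pairs even when light chain is supplied. Such an Fd homodimer weighs about 50 kDa, gives 25 kDa reduced bands and melts in the Fab range. It would also carry your His tag. Most antibodies form no appreciable dimer, and for a mouse sequence in HEK293 cells it is a risk to check, not an established outcome.

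**Answer 3.** While awaiting the spectrum, record the material as consistent with Fab, Fd homodimer or a mixture. If Fd–Fd appears, first try a new transfection with a fivefold molar excess of light-chain DNA. That mix can take a few percent dimer below detection in IgG, with some loss of yield, but may fail against larger amounts. If you can alter the sequence, another option is one interface substitution in heavy-chain CDR2 or CDR3. In susceptible IgG, expect roughly sevenfold less dimer or better, with some remaining and binding up to about fourfold weaker. Neither remedy can be assumed to transfer to your Fab, so repeat the mass measurement and retest any mutant's binding. Attach the dye to a batch that shows Fd–light alone.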